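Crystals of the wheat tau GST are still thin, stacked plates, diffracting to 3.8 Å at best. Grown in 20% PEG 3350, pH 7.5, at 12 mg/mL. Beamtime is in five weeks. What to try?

I'd try microseeding first, since stacked plates often reflect excess nucleation and fast growth. Crush some plates in reservoir solution and seed tenfold dilutions into 12 to 18% PEG 3350, pH 6.5 to 8.5, with protein freshly gel filtered and at 6 to 10 mg/mL.

Include 2 mM S-hexylglutathione or 5 mM glutathione in half the drops, because ligand often orders the active site. This week, also seed an additive screen and your original sparse-matrix screens, which offer the best chance of a new crystal form. If the tag is still on, cleave a batch in parallel.

Shoot one crystal at room temperature if you can, in case freezing is the problem. Start freezing by week four, adding 15 to 20% glycerol stepwise. As a fallback, tease off single plates and raster them with a microfocus beam.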